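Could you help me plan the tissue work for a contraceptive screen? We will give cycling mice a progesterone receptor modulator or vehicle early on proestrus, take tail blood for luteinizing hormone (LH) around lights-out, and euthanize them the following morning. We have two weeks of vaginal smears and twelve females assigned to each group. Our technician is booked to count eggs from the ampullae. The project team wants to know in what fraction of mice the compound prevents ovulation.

Book enough of your technician's time to open whole oviducts. A compound acting on steroid signaling might shift ovulation, and eggs released early can pass out of the ampulla before morning. Such a mouse could show flat evening LH as well, so your present plan would record a contraceptive success in an animal that ovulated.

Schedule necropsy about 16 to 17 hours after the expected LH peak. Remove each oviduct in one piece, keeping the ovary and a stub of uterus attached. Check that vehicle mice collected alongside have distended ampullae holding eggs in cumulus.

Work in buffered saline under a dissecting microscope, piercing any distended ampulla and counting its contents. When an ampulla is flat or yields nothing, use fine needles to open the tube all the way to the uterus. This step matters most to your efficacy figure. Give the score sheet columns for egg number, egg location and tissue damage on each side.

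Report three outcomes. Eggs in the ampulla mean approximately normal timing. Eggs beyond it suggest early ovulation and count against efficacy. Reserve "no ovulation detected by collection" for mice with both oviducts completely searched and empty. Even those mice may only be delayed, so a claim of prevention needs a later collection too.

Next, call surges independently of the egg counts. A workable cutoff is your assay's mean proestrous morning LH plus three standard deviations. Cross-tabulate these calls with the three outcomes, because eggs sometimes appear without a detected surge and a marginal surge may yield none. Your smears cannot substitute, since estradiol produces estrous cytology even without ovulation.

Your compound may not advance ovulation at all. The concern rests on limited observations in stressed mice, and location only suggests timing. Should eggs turn up low in the tube, dose another cohort and collect earlier to check.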